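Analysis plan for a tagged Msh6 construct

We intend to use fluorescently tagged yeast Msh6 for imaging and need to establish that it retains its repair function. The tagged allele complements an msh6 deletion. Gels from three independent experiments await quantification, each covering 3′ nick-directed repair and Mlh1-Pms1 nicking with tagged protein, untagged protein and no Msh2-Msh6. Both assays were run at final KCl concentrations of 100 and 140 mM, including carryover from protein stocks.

We will carry out a standard comparison of tagged and untagged protein using the existing gels.

Apparent proficiency can be misleading when it rests on one permissive buffer, since 100 mM KCl can let a protein with impaired endonuclease activation repair normally. It is also hard to interpret when repair and nicking were measured at different salt levels. Neither circumstance applies to this data set. Both readouts cover the same two totals, and complementation supplies independent evidence from cells. No additional reactions are therefore scheduled.

For each lane, we will determine the fraction of DNA repaired or nicked. We will subtract the corresponding value without Msh2-Msh6, then divide the corrected tagged value by the corrected untagged value from the same experiment and buffer. Untagged protein must show its usual activity for a gel to be included.

We will present the individual ratios, their mean and their spread, labeled by assay and KCl concentration. If they remain close to one throughout, we will accept the construct as functional and proceed to imaging.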